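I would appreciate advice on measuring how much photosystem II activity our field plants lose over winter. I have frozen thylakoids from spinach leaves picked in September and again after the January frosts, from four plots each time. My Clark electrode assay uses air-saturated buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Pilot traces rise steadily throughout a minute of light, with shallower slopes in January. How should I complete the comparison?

A hasty verdict would dismiss the lower January rates as an oxygen-uptake artefact and discard a real seasonal difference. That concern belongs to conifer thylakoids such as pine, where light-driven consumption persists despite the acceptors and grows with cold acclimation. Those assays need nitrogen purging to zero oxygen before and just after the sample goes in.

Your material is spinach, in which purging makes little difference. The steady rise of your traces fits that, so carry on in air-saturated buffer.

Calibrate at the assay temperature, and keep temperature, stirring, saturating light and chlorophyll loading the same for both harvests. Add each sample in darkness, seal without bubbles, record the baseline and illuminate for a minute. Subtract the dark drift from the initial linear slope. The rate in µmol O₂ per mg chlorophyll per hour is that slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg).

Alternate September and January samples through the day, average repeat runs within each plot, and report the seasonal change with its uncertainty across plots.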